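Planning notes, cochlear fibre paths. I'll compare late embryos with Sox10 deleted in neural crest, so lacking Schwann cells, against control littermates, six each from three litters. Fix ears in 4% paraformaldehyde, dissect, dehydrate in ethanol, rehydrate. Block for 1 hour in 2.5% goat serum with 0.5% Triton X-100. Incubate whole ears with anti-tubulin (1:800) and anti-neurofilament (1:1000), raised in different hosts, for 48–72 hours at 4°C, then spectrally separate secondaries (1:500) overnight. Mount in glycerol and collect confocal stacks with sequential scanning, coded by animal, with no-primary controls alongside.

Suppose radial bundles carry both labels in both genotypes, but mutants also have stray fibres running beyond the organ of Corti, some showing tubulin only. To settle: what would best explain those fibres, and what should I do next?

Could the neurofilament antibody simply have failed to reach those fibres? That would predict loss of label with depth or inside dense bundles. Here the radial bundles carry both labels, and isolated fibres should be at least as accessible after two to three days of incubation in permeabilised embryonic tissue. Unequal penetration is a poor explanation.

The cytoskeleton offers a better one. Growing neurites contain microtubules from the outset, while neurofilaments accumulate later and are sparse in fine branches and tips. Tubulin-only stretches are therefore expected where axons are still extending.

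Next I'll follow the strays through the coded stacks to their parent bundles, and score number, overshoot distance and marker content per animal, comparing within litters. Neither marker separates afferents from efferents, so I'll use additional ears, without ethanol or detergent, for lipophilic dye tracing from the cochlear nucleus and olivocochlear bundle.

The best explanation is real axonal overshoot in the absence of Schwann cells, with the tubulin-only fibres being thin, immature processes. Tracing will identify their source.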